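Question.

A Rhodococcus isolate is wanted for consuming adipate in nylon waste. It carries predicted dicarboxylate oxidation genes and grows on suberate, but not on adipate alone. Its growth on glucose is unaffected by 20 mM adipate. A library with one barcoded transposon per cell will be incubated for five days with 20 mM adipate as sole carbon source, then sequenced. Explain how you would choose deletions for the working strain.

Model answer. Toxicity is an unlikely obstacle, because the isolate tolerates this concentration on glucose.

The difficulty is that the screen compares lone disruptions in a population that mostly cannot divide. Any escape from that standstill yields great enrichment, however slow the growth, and no cell tests two changes together.

The leading adipate hit could therefore be overrated, and a necessary partner dismissed. Such pairs probably control separate stages, such as activation and oxidation. Support comes from one pair in one bacterium, so for this isolate it is a suspicion to test.

I would add screens on pimelate, suberate and glucose, and retain all regulators with adipate fitness above 1 and a t-score above 4. The preferred partner would score strongly on another diacid, but not glucose, and adjoin an operon whose enzymes complement the leader's likely targets. I would delete the leading repressor, the partner and both, in frame and in the same round, because an inactive single does not rule out a useful double. Replicated curves against the wild type on each diacid should reveal whether the double improves lag, rate or final density. If it does not, I would keep the better single.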